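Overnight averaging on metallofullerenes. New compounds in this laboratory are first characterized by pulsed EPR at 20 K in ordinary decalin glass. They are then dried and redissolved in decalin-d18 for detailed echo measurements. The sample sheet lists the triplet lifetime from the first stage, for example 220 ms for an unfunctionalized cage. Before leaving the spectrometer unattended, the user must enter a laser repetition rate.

1. Multiply the listed lifetime by 1.3 to 1.4, giving about 300 ms. Deuterated solvent can slow even a hydrogen-free cage's decay by around 1 s⁻¹, which matters when the total is 4.5 s⁻¹.
2. Remeasure at 0.4 Hz with delays reaching at least 1.5 s, because that multiplier is a guess from sparse evidence.
3. Fit the slow, thermalized tail, since the fast initial change reflects spin relaxation.
4. Enter a rate no higher than 1/(5τ), using the new lifetime. This keeps survival below 1%, which the listed value cannot guarantee.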